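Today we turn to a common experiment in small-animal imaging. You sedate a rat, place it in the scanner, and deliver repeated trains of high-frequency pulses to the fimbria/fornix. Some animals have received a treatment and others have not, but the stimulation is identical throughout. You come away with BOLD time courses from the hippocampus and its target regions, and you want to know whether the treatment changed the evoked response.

Before you average anything, look at each rat's first hippocampal response. In about half of sessions, expect it to stay elevated long after the train ends, probably because of neuronal afterdischarges. Those sessions remain different. Their second and third responses look reduced, their late hippocampal responses are larger, and their prefrontal activation can be weaker. Discarding train one or correcting baselines will therefore not rescue a group mean.

If the states differ by D, and the groups have prolonged fractions p1 and p2, your comparison shifts by (p1 − p2) × D. With eleven rats per group, chance typically contributes about a fifth of D, either way. Estimate D from your controls.

So, normalize each hippocampal trace to its initial baseline, avoiding filters that erase sustained elevations. With treatment hidden, look for two clusters in first-response recovery time, and label each session brief or prolonged. Do this at every scan, since rats can switch. Carry that label to all regions, because the accumbens may show no prolongation itself.

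Next, report the counts per group. A treatment that changes them has told you something, but it can also bias comparisons within a state. Small samples cannot exclude that, so show the all-animal comparison too.

Calculate each response as 100 × (signal / baseline − 1), against the preceding 12 seconds. Examine the first separately, and average the stable late ones into one value per rat and region. For ten trains a minute apart, take five to ten; otherwise, find the plateau. Fit amplitude ~ treatment × state, and compare treatments within each state. If only the prolonged class is large enough, confine your analysis and claims to it. Repeat for time to peak, which can change independently.

Finally, check that splitting shrinks the spread after train one and that borderline sessions do not decide the answer. The evidence comes from small groups under medetomidine, so confirm afterdischarges electrically where you can. If every session looks alike, leave them together.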